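Biological functions share parts, so it is hard to break only one. Take the enzymes that load isoleucine onto transfer RNA. A mutation used to switch off their proofreading can also slow loading severalfold, although the two sites lie far apart. Nobody knows why, and the slowing is easily put down to lost proofreading.

Or take dendritic cells, where people deplete Sec22b to block deliveries from the endoplasmic reticulum. A class of endosomes that supports antigen presentation can nearly vanish too, possibly through misrouting. In both cases, the intended target risks being blamed for two injuries.

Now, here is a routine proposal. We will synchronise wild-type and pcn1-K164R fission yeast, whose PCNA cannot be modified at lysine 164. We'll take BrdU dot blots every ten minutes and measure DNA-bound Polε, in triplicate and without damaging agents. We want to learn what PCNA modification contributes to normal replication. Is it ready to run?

Modification is our intended target, and the possible second casualty is PCNA's everyday work as a clamp. Nothing here separates them, so we could overstate the first. In fact, this allele can lower both readouts, whereas deleting the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and deleting either Rad18 or the SUMO ligase Pli1 leaves Polε in place. K164R is probably a partly defective protein.

The picture varies between labs, so check it yourselves. Before running, add rad18Δ, pli1Δ and rad18Δ K164R, and score entry into S phase apart from progression. A ubiquitylation phenotype must appear in both rad18Δ and K164R without worsening in the double. Then concentrate on rad18Δ, looking for less chromatin-bound PCNA late in S phase, more single-stranded gaps, and late regions that lag at equal overall progress.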